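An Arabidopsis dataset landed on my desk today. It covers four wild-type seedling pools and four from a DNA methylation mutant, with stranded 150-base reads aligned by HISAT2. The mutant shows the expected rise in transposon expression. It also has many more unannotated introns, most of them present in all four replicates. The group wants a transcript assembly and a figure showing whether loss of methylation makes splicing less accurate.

The transposon expression worries me. More repeat RNA gives HISAT2 more chances to take a continuous read with a mismatch or two and place its halves on adjacent copies. The mutant could gain apparent introns with splicing unchanged. Replicates share the same copies, so they would agree, and stricter motif or overhang rules would leave many behind. Masking all repeats would be wrong too, since transposons have real introns.

What I need is to ask whether each intron's ends look alike and how common those sequences are. EASTR does this, and I will apply it to every library and the guide annotation.

It starts with two 100-base windows, one centered on each splice site, compared by minimap2 with k-mer 3, minimizer window 2, chaining score 25, match 3, mismatch 4, gap opening 12/32 and extension 2/1. No alignment means the junction is kept. Otherwise, Bowtie2 counts end-to-end genome hits for each aligned segment's central 30 bases and for a hybrid made from 15 exonic bases per side.

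If the match runs seven or more bases each way from both sites, with an offset below 14, either repeated hits for both segments or a contiguous hybrid hit earns a flag. Other junctions are kept as likely duplicated exons if the offset is at least 43 and the hybrid is absent. The remainder are flagged only at around ten or more hits for both segments. Alignments supporting flagged junctions come out before assembly.

In plants I would ordinarily expect to lose a few percent of unannotated introns, though this mutant may lose more. I will compare both assemblies, verify that removals are mainly unannotated and weak under a plant splice-site predictor, and look over tandem gene arrays.

The figure will show flagged fractions by genotype and distinct junctions recounted at equal depth. Any excess left is worth testing by RT-PCR, because these calls are only probable either way.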